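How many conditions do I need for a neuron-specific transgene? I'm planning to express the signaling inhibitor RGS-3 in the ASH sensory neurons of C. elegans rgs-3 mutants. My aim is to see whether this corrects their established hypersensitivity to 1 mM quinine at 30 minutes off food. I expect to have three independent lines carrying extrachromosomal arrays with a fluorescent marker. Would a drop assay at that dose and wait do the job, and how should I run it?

**Best answer:** Most people would first compare transgenic worms, mutants and wild type at that one dose and wait, and that is right here.

A single wait causes trouble when you are working out a gene's overall effect. Worms lacking RGS-3 avoid 10 mM quinine poorly at 10 minutes off food, although by 30 they avoid it normally and are hypersensitive to 1 mM. Removing RGS-2 as well delays those changes to about 45 to 60 minutes. You, however, are asking whether a transgene corrects one established phenotype, which already specifies the dose and time.

1. Grow wild type, the parent mutant and all three lines under the same conditions, keeping them well fed.
2. Identify fluorescent young adults and their nonfluorescent siblings while they are still on food. The siblings provide a closely matched comparison for each array.
3. Have someone code the plates so that you score blind.
4. Move the worms to plates without food, staggering transfers so that each group is tested at 30 minutes.
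5. Place a drop of 1 mM quinine ahead of a forward-moving animal. Record whether it reverses within four seconds of contact.
6. Test separate animals with buffer to measure responses to the drop itself.
7. Collect at least 40 fresh animals per condition across three days, running the controls each day.
8. Compare each line's reversal fraction with those of its siblings and wild type, giving confidence intervals.

Rescue means that array carriers move toward the wild-type response while their siblings remain hypersensitive. Agreement among independent lines makes a peculiarity of one array less likely. State the dose and wait in your figure legend, and go ahead with 1 mM at 30 minutes.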